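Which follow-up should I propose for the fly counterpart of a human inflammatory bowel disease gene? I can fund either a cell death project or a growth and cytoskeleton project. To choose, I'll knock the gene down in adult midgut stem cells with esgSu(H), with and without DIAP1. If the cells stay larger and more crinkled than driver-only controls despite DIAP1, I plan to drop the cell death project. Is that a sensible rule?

That rule could commit your budget to a phenotype made by the rescue stock. DIAP1 alone enlarges these stem cells, at least for one line with your driver in the posterior midgut of mated females at 29°C. Bigger cells are also more crinkled, with or without DIAP1.

Run your DIAP1 line with the driver and no RNAi, matched for age, induction and imaging. Check whether it has proportionally more large cells than driver alone. Then ask whether knockdown plus DIAP1 exceeds DIAP1 alone, since only that excess supports persistent enlargement. Assess crinkling in cells of similar size and in the whole population.

Will that definitely pick your project? It reliably gives you the right baseline, but the answer may be a tie. Equal enlargement fits both persistence and DIAP1 swapping in its own effect, so it favours neither project. For shape, cells above 50 µm² are a usable subset, provided you check how comparable their sizes really are.

Keep the cell death project open unless the defect stands out against DIAP1 alone.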